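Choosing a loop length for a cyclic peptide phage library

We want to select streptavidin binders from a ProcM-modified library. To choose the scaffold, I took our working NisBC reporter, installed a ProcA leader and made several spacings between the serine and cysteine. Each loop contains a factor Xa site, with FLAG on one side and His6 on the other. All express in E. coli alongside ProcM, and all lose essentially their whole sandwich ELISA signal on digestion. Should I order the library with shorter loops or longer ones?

Most people would try more spacings first, but your data cannot yet tell you anything reliable about loop length. Every construct has FLAG beside the ring, and the enzyme encounters that tag as part of its substrate. This strongly acidic tag can be acceptable to NisBC yet prevent cyclization by ProcM, even with the proper leader. More spacings could all fail for the same reason.

Hold the library order and work through these steps.

1. Look over everything after the leader, linkers included, for clustered charges near the ring.
2. Rebuild the series with the more neutral HA replacing FLAG, and retain His6. This is the change most likely to matter. Carry a FLAG version along for comparison.
3. Capture through one tag and detect the other. Percent resistance is 100 times the digested signal divided by the mock-digested signal.
4. Define background with a culture lacking ProcM and with separate serine-to-alanine and cysteine-to-alanine mutants. Also replace serine with threonine. Once dehydrated, it cyclizes less readily on its own, so lower but persistent resistance supports enzymatic closure.
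5. If nothing exceeds background, replace any remaining charged tags before changing rings or enzymes. Then try a natural ProcM substrate, checking for 18 Da lost per dehydration. Rings add no further mass shift and need fragmentation.
6. Retest successful spacings on phage, with the precursor joined through a linker to the C-terminus of pIII. That end stays in the cytoplasm with ProcM before assembly. Sec-exported N-terminal fusions are liable to show no rings, probably because export is too fast or excludes cyclized peptides.

Choose your loop length from those that resist digestion on phage. Support for HA is limited, and there is no known charge cutoff to build into your library. FLAG might also work farther from the ring, which you would have to test directly.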